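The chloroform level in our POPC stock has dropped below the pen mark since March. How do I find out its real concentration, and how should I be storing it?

Measure it with a total phosphorus assay. Unless someone has been using the stock, chloroform has evaporated and it is more concentrated than labelled.

1. Warm the closed vial to room temperature, mix, and sample with a glass syringe.
2. Dry triplicate aliquots of roughly 20 to 80 nmol in phosphate-free glass tubes, diluting first if necessary.
3. Run a Bartlett or Rouser assay against 0 to 100 nmol phosphate. Rouser digestion needs a hood rated for perchloric acid.
4. Convert using one phosphorus per POPC and 760.1 g/mol.

If you have plenty, weighing is simpler. Dry a known volume containing at least 10 mg in a tared glass vial under nitrogen, then under vacuum to constant weight. You can redissolve that lipid at a known concentration.

Neither method detects degradation, so run a silica TLC against fresh POPC in chloroform/methanol/water at 65:25:4. Replace the stock if iodine reveals extra spots or streaking.

Store it at −20 °C in the dark under argon or nitrogen, in glass with tight PTFE-lined caps. Use small aliquots to limit opening, and avoid plastics, which leach into chloroform. Record each vial's weight after use and check it before the next, as this reveals evaporation much better than a pen mark.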